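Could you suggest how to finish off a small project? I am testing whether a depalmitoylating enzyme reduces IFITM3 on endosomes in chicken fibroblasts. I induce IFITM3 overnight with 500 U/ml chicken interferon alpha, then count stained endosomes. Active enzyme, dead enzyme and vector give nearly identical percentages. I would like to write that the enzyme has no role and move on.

Hold that sentence until you have tried weak induction. Abundant IFITM3 could swamp your enzyme, and dimmer endosomes still count as positive. Dilute the interferon in vector cells to find the lowest dose giving dependable staining, since nobody can assume that dose for your system. Compare your constructs there, slightly higher and at 500 U/ml, confirming similar IFITM3 expression. Outline endosomes with an independent marker and measure background-subtracted brightness at constant, unsaturated exposure. Calculate 1 − (active mean / control mean) per dose. Trust the negative if brightness matches throughout the rising range.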